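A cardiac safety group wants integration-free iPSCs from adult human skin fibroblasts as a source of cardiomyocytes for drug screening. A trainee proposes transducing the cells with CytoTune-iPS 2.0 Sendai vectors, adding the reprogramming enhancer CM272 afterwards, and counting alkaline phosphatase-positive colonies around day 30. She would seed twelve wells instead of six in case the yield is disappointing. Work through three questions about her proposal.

**What yield should she expect?**

She should expect no colonies. CM272 added after Sendai transduction abolishes iPSC colony formation in human fibroblasts. Its reputation comes from other delivery systems: it raises yield about threefold with inducible lentivirus and is also beneficial with episomal plasmids.

**Do the six additional wells protect the project?**

They do not. More wells compensate for a partial drop in efficiency, but this loss is complete. Twelve treated wells would use twice the cells and vector and still supply no line to turn into cardiomyocytes. She has to change the pairing of drug and vector.

**What should she run?**

She can use Sendai without the drug, or use episomal plasmids and add CM272 after transfection. For plasmids, the lentiviral treatment of 200 nM for 48 hours is a starting point to adjust. Lentivirus itself is ruled out because it integrates. Whether plasmids with CM272 beat untreated Sendai is not established, so her sensible choice is the original six wells, with Sendai and no CM272.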